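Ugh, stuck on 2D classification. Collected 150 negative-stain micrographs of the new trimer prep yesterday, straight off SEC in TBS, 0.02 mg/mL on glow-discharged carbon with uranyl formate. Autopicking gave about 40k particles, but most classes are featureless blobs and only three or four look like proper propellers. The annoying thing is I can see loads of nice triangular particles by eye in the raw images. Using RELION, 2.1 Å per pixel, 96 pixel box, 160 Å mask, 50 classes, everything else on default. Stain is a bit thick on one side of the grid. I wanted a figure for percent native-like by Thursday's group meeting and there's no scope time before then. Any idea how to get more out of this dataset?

My best bet is that poor picks and the default CTF handling are swamping your good particles, and both are fixable by Thursday.

First, overlay the picks on ten micrographs. If many sit on background or stain blobs, drop the thickly stained images and repick with a higher threshold, using Laplacian-of-Gaussian at about 100 to 180 Å. Even 10,000 clean particles is plenty.

If the picks look good, go straight to classification. Set "Ignore CTFs until first peak" to Yes, limit the E-step resolution to about 15 Å, and run 25 iterations of the EM algorithm with T at 2. If classes still collapse, try turning CTF correction off. Check that extracted particles are white too, since stain data shouldn't be inverted.

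Your mask is also a little tight for off-centre picks, so re-extract with recentring in a 128 pixel box and use 180 to 200 Å. Then reclassify the blob classes separately, as they often hide good trimers. If that fails, hand-pick every particle in enough well-stained images to get 2,000.

For percent native-like, count particles rather than classes, and exclude only clear non-protein junk. Keep malformed trimers and monomers in the denominator, and avoid picking with propeller templates, which inflates the figure. Report the unassigned fraction alongside it.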